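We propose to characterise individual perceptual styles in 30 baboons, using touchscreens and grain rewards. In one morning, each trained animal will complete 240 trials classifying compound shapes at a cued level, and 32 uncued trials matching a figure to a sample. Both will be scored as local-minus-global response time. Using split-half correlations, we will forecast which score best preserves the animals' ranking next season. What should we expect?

Review: The forecast spans months, but all its replication lies inside one morning. Repeats with common starting conditions can agree because of those conditions. Simulations of a ring-shaped peptide, for instance, can repeatedly settle on one wrong shape because none crosses the barrier trapping them all.

A baboon's condition that morning could similarly colour both halves of its data. The long cued task may then look best, and a passing disposition be reported as a style.

In humans, the split-half winner can be the retest loser. Directed bias is consistent within sessions but retests at 0.3–0.4, probably because of temporary states. Undirected matching can reach about 0.7, even for response times, although support for that is slender. Whether baboons follow suit is only a suspicion, so please test it. Repeat both tasks after an interval like the one you wish to forecast, and bootstrap animals for split-half and retest correlations, expecting wide intervals. Keep matching in contention until then, since a 32-trial split-half is too uncertain to cap its retest, even after correction.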